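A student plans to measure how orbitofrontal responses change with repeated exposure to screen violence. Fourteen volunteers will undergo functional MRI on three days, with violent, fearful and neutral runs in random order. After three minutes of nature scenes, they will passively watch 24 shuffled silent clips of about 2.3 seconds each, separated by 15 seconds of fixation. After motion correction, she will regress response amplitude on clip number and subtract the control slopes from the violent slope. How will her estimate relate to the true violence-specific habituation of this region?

Each slope describes how the response changes over a run. Shuffling prevents particular clips from being consistently early or late, and randomising run order spreads session effects across conditions. Onsets about 17 seconds apart allow individual responses to be estimated reasonably well. Fatigue, scanner changes and general adaptation to film affect the control runs too, so subtraction largely removes them.

A change in viewing confined to violent runs would survive that subtraction. If volunteers increasingly looked away from the assaults, a falling response could resemble habituation. To matter, though, avoidance would have to grow steadily, occur in a good share of the group, and exceed any avoidance of the fearful clips. These conditions give it little opportunity. Each clip appears abruptly where the viewer is already fixating, movement draws the eyes, and the gist registers within a few hundred milliseconds. The whole clip ends about two seconds later. Small gaze shifts would still leave the violence seen and understood, and the orbitofrontal response depends more on that meaning than on exact retinal position. Progressive avoidance is therefore unlikely to account for much of the slope.

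Fourteen volunteers and the weak signal near the sinuses will limit precision, and a straight line will summarise any curved decline as an average rate. Her estimate should be a noisy but approximately unbiased measure of average violence-specific habituation within a run, with a negative difference indicating a faster decline for violence.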